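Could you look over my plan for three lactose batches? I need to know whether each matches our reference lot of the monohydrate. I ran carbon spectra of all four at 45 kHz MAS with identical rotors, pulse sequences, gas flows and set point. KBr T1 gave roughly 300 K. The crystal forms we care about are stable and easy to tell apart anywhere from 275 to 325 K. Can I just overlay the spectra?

Yes. Reference the spectra identically, overlay them, and look for missing or additional peaks. Report the settings and give 300 K as an approximate T1 reading.

Extra thermometry matters when a conclusion depends on the temperature or its span. Around ambient, KBr's T1 and shift can disagree by some 10 K, and T1 can enlarge spans by half. Findings vary, so check both against methanol if you ever need slopes. Your samples shared one condition, and a 10 K error leaves them inside your stated window. Further calibration would not change the identification.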